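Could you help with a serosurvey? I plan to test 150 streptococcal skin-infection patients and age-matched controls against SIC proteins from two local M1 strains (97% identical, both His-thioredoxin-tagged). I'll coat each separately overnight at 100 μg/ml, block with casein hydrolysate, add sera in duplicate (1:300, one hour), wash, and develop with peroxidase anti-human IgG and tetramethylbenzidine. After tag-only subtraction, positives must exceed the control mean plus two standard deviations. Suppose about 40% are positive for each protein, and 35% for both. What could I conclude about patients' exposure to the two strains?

The detail that matters is the 97% identity. SIC is roughly 300 residues long, so your proteins differ at only about nine positions. Patients make polyclonal antibodies against many parts of the molecule, and antibodies raised by either strain should bind both proteins. For your assay to distinguish the strains, most of the response would have to target those few differences. SIC variation can alter individual epitopes, but plenty of shared ones should remain, and tag subtraction does nothing to remove that binding.

Your figures fit this well. Seven of every eight sera positive for one protein are positive for the other, as expected if both wells measure largely the same antibodies. The 5% positive for each protein alone, about seven or eight patients, could have variant-specific antibodies, but could just as easily be near the cutoff.

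You could conclude that about 45% of patients have IgG recognising at least one SIC protein, compared with the few percent of controls that your cutoff would normally leave positive. That supports exposure to streptococci making SIC or a related protein. You could not conclude that 35% had met both strains, or identify which strain anyone had met. A single infection with either, or with another M1 variant, could produce a double positive, and the IgG may predate the current infection.

To test for distinct antibody populations, preincubate double-positive sera with excess soluble protein from each strain separately, using the tag alone as a control, and then assay against both. If each protein abolishes binding to both, the antibodies are cross-reactive. Binding that survives the other variant but disappears with the matching one indicates variant-specific antibodies. To establish which strain is causing a current infection, culture the lesion and sequence the isolate's emm and sic genes.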